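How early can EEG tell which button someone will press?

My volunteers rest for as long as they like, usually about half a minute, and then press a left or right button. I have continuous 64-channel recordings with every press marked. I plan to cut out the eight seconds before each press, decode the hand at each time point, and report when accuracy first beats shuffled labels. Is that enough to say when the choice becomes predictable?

Best answer: No. Cutting backward from presses discards every occasion when the same brain state came and went without a movement. Slow activity also resembles its own recent past, so a difference at the press extends backward. Your onset could simply reflect the signal's relaxation time. Shuffling labels will miss this because the selected epochs really differ.

Make a forward test your main analysis. Take past-only windows at regular times throughout every wait. Label each with the next hand, and also with left, right or nothing within horizons such as one, two and four seconds. Keep natural class frequencies. On held-out blocks, measure how much EEG reduces log loss relative to a model without it, scoring hand and timing separately. Claim only horizons that succeed, and never regroup windows by time until the press.

If you show the aligned curve, simulate activity with your EEG's dynamics, triggering presses from hand-associated states through an independent random gate matched to your press rate. If the same decoder reproduces your ramp there, its onset is no evidence of an early decision.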